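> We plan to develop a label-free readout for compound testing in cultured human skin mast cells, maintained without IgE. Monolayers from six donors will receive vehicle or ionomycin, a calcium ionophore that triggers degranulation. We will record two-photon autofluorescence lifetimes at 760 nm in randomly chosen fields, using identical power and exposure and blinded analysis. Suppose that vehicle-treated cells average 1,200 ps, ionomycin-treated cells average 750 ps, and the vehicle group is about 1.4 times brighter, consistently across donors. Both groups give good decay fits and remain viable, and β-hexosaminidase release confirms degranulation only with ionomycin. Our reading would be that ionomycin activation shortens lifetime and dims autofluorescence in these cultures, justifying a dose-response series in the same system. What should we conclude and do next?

Your 750 ps value comes from fitting the arrival times of photons emitted by whatever fluoresces in the sampled cells. It could fall because the cells changed, because the treatment added light of its own, or because the fitting or sampling shifted, so those are the possibilities to test.

An added short-lived emitter would shorten the average, but should also add brightness, and your treated cells are dimmer. Ionomycin is also known to be essentially nonfluorescent under such conditions, unlike the ionophore A23187. That explanation fails.

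Dimmer cells supply fewer photons and proportionally more background, which can bias a fit. Yet they retain about 70% of the control signal and fit well, making a 450 ps artefact implausible. Identical power and exposure argue against unequal photodamage, while random fields, blinding and agreement across six donors make selection an unlikely cause. The cells remain viable, so death does not explain it either.

Could the optical change occur without activation? Culturing without IgE would matter for an antigen challenge, but ionomycin bypasses the receptor, and β-hexosaminidase release shows that these cells did degranulate. The photons themselves could report altered NAD(P)H binding, loss of fluorescent granule contents, or both. Lifetime falls by a factor of 1.6 and brightness by 1.4, a physically compatible pair of changes that does not identify the source. That uncertainty would matter if you claimed to measure secretion directly or to detect every route of activation. Your claim is only that ionomycin activation changes the signal in these cultures, and it holds under either mechanism.

I would therefore conclude, with good confidence, that ionomycin activation shortens autofluorescence lifetime and reduces intensity in your mast cells. Go ahead with the dose-response series, keeping the same imaging settings, donor replication, viability assessment and release assay.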